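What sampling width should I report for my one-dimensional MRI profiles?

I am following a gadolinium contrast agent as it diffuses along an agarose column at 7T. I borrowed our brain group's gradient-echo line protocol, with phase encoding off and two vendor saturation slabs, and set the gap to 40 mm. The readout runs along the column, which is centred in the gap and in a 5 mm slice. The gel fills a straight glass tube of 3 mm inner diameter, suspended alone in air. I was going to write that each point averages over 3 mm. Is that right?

Yes, report 3 mm and analyse the profiles as you planned.

The width of such a line becomes doubtful when the slabs have to carve it out of a larger object, such as a head. Thick slabs have gradual edges, so tissue well inside their displayed boundaries still gives signal. With phase encoding off, that signal is added to the profile, and the line can be several times wider than the gap. People in that position have to image the line and adjust the gap, trading width against signal.

The deciding fact in your case is that a 3 mm tube hangs alone in air. Neither glass nor air contributes signal to this sequence, so the tube wall sets the width however soft the slab edges are. Your slice also contains the whole bore.

Leave the slabs where they are. Bringing them together or overlapping them would remove no unwanted signal and would eventually saturate your gel. Convert readout position to distance along the column, and state the inner diameter and readout resolution in your methods.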